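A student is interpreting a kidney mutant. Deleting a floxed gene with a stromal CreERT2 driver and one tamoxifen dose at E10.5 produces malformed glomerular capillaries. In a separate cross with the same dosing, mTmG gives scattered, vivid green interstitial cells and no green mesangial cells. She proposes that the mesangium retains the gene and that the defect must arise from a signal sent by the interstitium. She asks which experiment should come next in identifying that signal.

**Question 1. What must be established before she searches for a signal?**

She must establish that mesangial cells really escape deletion. Her trace records recombination of mTmG alone. After a brief pulse, even two reporters at Rosa26 can differ more than tenfold in recombination, and vividness does not identify the efficient one. Mesangial precursors could have expressed CreERT2 and lost her gene while leaving mTmG intact. The defect could then originate in the mesangium, and an interstitial screen would target the wrong cells.

**Question 2. How should she test whether the mesangium belongs to this lineage?**

She should first mate driver heterozygotes with R26R-EYFP/mTmG mice and use her original regimen, so that siblings with different reporters share one exposure. Next, she should measure switched cells as a fraction of live kidney cells by flow cytometry, dividing the EYFP value by the mTmG value within each of several litters. Embryos with both alleles offer further confirmation if her cytometer can distinguish GFP from YFP.

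She should then stain thick single-reporter sections with anti-GFP, which detects either protein, and search many glomeruli by confocal microscopy. For each reporter, the mesangial share is the number of labeled PDGFRβ-positive cells within glomerular tufts divided by all labeled cells. Any new labeling needs an independent marker such as GATA3, a check of driver expression at E10.5, and uninduced controls. Reporter rankings have little support beyond the driver tested, so she cannot assume the winner.

**Question 3. How does the outcome change her next experiment?**

If the more efficient reporter marks mesangium, she must consider a direct requirement for the gene there. The labeled fraction is a minimum estimate of lineage contribution. If mesangium stays unmarked despite extensive progenitor labeling, her signaling model becomes more plausible. Either way, she should assay deletion or gene expression directly in mutant mesangial cells before screening, because a ratio between reporters cannot be converted into a deletion rate for another allele.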